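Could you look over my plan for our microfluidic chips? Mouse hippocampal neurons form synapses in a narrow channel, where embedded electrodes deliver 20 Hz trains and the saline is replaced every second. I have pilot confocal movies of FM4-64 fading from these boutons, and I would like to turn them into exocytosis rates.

Ordinarily people fit the fading in plain saline, but that can underestimate exocytosis. Even rapid exchange removes only dissolved dye, so membrane-bound FM4-64 can return inside retrieved vesicles. Add a β-cyclodextrin scavenger, about 1 mM Captisol, to your inlet reservoir, and keep it running through the wash, the baseline and, crucially, every train. Findings differ among labs, so test clearance on your chips. With scavenger present, FM2-10, which leaves membranes much sooner, should destain no faster than FM4-64. If it is faster, improve clearance before fitting anything.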